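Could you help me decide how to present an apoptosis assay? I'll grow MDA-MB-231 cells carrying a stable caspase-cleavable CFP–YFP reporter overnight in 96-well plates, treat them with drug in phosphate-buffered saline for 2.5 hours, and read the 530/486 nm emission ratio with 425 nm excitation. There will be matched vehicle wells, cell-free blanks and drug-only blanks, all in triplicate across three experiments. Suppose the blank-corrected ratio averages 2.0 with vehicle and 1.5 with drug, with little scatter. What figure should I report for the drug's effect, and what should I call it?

Your number begins with intact reporter inside the cells, where excited CFP passes some of its energy to YFP. Cleavage separates the pair, raising cyan emission and lowering yellow. Saline without nutrients or serum could trigger some cleavage itself, but to explain your result it would have to act differently in the drug wells. The vehicle wells spend the same time in it, and 2.5 hours is short for starvation to cause much apoptosis in these cells. It could modify their drug sensitivity, so state the buffer in your methods.

Next, the reporter may stay in attached cells, travel with detached ones or leak into the buffer. Provided you read without washing, it all remains in the well, and the ratio largely cancels modest changes in how much is seen. Selective loss of cleaved reporter large enough to matter is unlikely over this interval. Your blanks account for light from the plate, buffer and drug.

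At the detector, the 530 nm channel collects transferred energy, but also the tail of CFP emission and some directly excited YFP. Even fully cleaved reporter therefore gives a ratio well above zero, and because both channels change, the ratio is not linear in the fraction cleaved. Reading whole wells also loses the distinction between a few strongly responding cells and many weakly responding ones. This limits what you can call the number, but leaves the comparison sound.

Report a 25% decrease in the blank-corrected YFP/CFP emission ratio (530/486 nm) relative to vehicle at 2.5 hours, calculated as (2.0 − 1.5)/2.0. Show both ratios, with the spread across the three experiments, and label the axis "FRET emission ratio (% of vehicle)", on which the drug sits at 75%. Describe it as consistent with caspase-mediated reporter cleavage, without equating it to percent apoptosis, percent cleavage or FRET efficiency.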